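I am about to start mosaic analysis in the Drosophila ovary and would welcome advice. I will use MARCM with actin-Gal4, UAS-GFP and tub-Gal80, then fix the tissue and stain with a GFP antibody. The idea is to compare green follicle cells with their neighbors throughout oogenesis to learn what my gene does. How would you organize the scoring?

Sort the egg chambers by stage, and initially treat green cells as mutant only from the germarium through stage 5, with control clones for comparison. That is a practical boundary, without being a guarantee. From stage 6, some follicle cells show apparently leaky GFP in one set of stocks like yours, and including non-mutant cells would understate a phenotype.

To find out whether your own flies allow later scoring, prepare a group missing only FLP. Keep Gal80 dosage, heat shock, temperature, dissection, staining and imaging the same. You can use any stage at which that group is dark and your experimental group has clones.

For other late stages, identify clones by the absence of ubiquitin-driven nuclear GFP or RFP. Handling injuries can erase this marker and other staining too, so separate ovarioles gently with needles and save pipetting, with 1000 µl tips, until after fixation. Discard patches with condensed DNA and diffuse nuclear signal, question those with leftover marker or dim adjacent nurse cells, and seek twin spots away from polar and stalk cells.

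Leave out any late stage you cannot cover in one of these ways.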